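**A flat chase signal does not prove that peptidoglycan is stable**

When replicating *Chlamydia trachomatis* is labeled inside host cells with the dipeptide probe EDA-DA, reusable label survives washing. Inhibiting MreB, a protein needed for its peptidoglycan synthesis, erases the signal from the peptidoglycan ring within an hour. Remove the inhibitor, and the signal returns without new probe, even against excess unlabeled D-Ala-D-Ala. An ordinary pulse-chase assumes that lost label is not replaced, so it can mislead. In plain medium, total signal per inclusion, the compartment housing the bacteria, stays flat for hours, but this cannot distinguish stable material from material being replaced.

Retained probe may be masking rapid normal turnover. Alternatively, disrupting MreB may itself trigger breakdown of an otherwise fairly stable ring. The chases below cannot separate these explanations.

To follow label with incorporation blocked, pulse for 2 hours with 4 mM EDA-DA, wash, and chase for 1 hour with an MreB inhibitor, either 125 µM MP265 or 75 µM A22. This exposure only slightly reduces infectious yield. Run a drug-free chase alongside and compare total signal per inclusion, since growth alone lowers mean intensity. Do not rely on D-Ala-D-Ala or ampicillin as the block, since they reduce labeling without stopping it. D-cycloserine actually increases relabeling.

In a new system, check for reusable label. Confirm that the inhibitor promptly blocks labeling, run both chases, then wash extra inhibited wells and fix after 30 and 60 minutes without drug or probe. Rising signal reveals stored or recycled label without proving rapid turnover, so interpret ordinary chases as net retention. No rise is inconclusive alone, because label may have escaped or synthesis may not have restarted. Confirm restart with fresh probe and, if the two chases differ, keep the net-retention interpretation.

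Loss and recovery are established for EDA-DA in replicating *C. trachomatis* L2 in cycloheximide-treated mouse fibroblasts. The non-replicating elementary bodies carry no detectable label. With other probes, hosts or bacteria, including those with a complete wall, do not assume that washing ends labeling.

An ordinary chase is adequate over a period in which it matches a verified blocked chase, or when you only want to know how much wall label an inclusion keeps. To locate new synthesis, a short pulse and immediate fixation suffice. When your question is stability, run both chases, and report any drug-dependent decline as loss under MreB inhibition, not as the normal turnover rate.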